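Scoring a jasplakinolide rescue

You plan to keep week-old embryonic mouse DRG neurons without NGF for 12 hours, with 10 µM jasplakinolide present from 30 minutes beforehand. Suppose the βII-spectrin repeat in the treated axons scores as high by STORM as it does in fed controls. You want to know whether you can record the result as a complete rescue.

Measure spectrin coverage alongside periodicity before recording a verdict. Here the drug preserves the repeat but leaves occasional stretches unstained, whereas 12 hours of withdrawal alone reduces only periodicity. Scores from stained segments cannot reveal those stretches. Co-stain βIII-tubulin and choose distal axons in that channel only. In widefield images, divide spectrin-positive centerline length by total tubulin centerline length, checking that tubulin is unbroken and sharp across gaps. Compare each measure with matched vehicle controls, with and without NGF. If coverage falls, limit your claim of rescue to regions with detectable spectrin.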